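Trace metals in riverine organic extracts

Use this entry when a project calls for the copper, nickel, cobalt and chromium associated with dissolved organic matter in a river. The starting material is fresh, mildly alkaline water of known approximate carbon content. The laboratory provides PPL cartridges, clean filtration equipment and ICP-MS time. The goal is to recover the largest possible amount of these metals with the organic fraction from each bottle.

The decisive step is lowering the filtrate to pH 2 before it meets the sorbent. Keeping the river's own pH avoids acid dissociation, but leaves most ligands too highly charged to stick. Acid roughly quadruples the organic matter captured, which outweighs the metal it strips off. Expect about double the copper, a similar or slightly smaller gain in nickel, quadruple the cobalt and tens of times the chromium.

1. Begin by filtering out particles, then withdraw aliquots for dissolved organic carbon and metal totals so that the input is known.
2. Titrate the rest to pH 2 to protonate the ligands, using trace-metal-grade HCl to keep contamination low.
3. Prepare the bed with methanol, then 0.01 M HCl, so that it is wetted and acidic.
4. Keep the flow slow and the load within about 1 mmol carbon per gram to avoid saturation. A litre at moderate carbon content needs 0.5–1 g.
5. Displace leftover sample with two cartridge volumes of 0.01 M HCl, which keeps the ligands protonated, and dry under nitrogen.
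6. Collect the extract in at least 5 mL methanol per gram of sorbent. Find its volume by weighing so that aliquots can be scaled up.
7. Take a portion to dryness and add 1 M nitric acid with rhodium to correct for drift. Sonicate for 10–15 minutes to dissolve the residue before ICP-MS.
8. Subtract procedural blanks, which matter especially for chromium, and express recovery as metal extracted over dissolved metal loaded. Totals obtained with chelating resin require prior UV digestion to avoid underestimating cobalt.
9. Verify yields and metal/carbon ratios with replicates of one water at both pH values, as the gains are not established for every river. The metal gain equals the carbon gain times the fold change in metal/carbon.
10. Report metal extractable by PPL at pH 2. Acid may move metals between ligands or promote chromium(VI) reduction, so test inorganic spikes where that matters.

By mid-estuarine salinity, copper and nickel no longer benefit, although cobalt generally does.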